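Dear student,

A plaque assay is supposed to count surviving parasites by the holes they clear in a cell layer. Yet certain Toxoplasma mutants survive a drug while growing so slowly that the layer looks intact after the customary week. The holes come days later. Any test with a cutoff measures speed along with ability.

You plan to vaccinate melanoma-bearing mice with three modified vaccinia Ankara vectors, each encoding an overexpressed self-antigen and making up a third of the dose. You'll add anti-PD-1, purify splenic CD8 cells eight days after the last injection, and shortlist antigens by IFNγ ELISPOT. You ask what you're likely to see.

Your cutoff is also inherited from a fast performer, so stragglers would register as failures. Antiviral T cells are your ordinary parasites, and an empty ELISPOT well is your intact layer. I expect a strong response to the vector, but suspect that your shortlist will be too short.

With another vector, vesicular stomatitis virus, CD8 responses to a tumor self-antigen can rise between days 10 and 30, and a pooled dose can leave them undetectable early. The explanation is unsettled and your vector may differ, so check. Add a day 30 cohort, with irrelevant-antigen controls at both harvests. A delayed response should show as a widening gap over those controls. Drop nothing until you have tested it late, and then alone at full dose.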